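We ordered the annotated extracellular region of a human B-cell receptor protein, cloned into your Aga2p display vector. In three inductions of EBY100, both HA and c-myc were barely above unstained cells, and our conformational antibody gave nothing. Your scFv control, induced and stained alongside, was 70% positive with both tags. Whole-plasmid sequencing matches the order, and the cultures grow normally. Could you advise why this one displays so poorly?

Most likely, your insert extends beyond the folded domain. The annotation describes topology and can include a short hydrophobic stretch beside the membrane. This can dim both tags and nearly abolish conformational binding, probably by trapping the whole fusion inside cells, whereas simple clipping usually spares HA. Your control and sequencing largely clear the cells, staining and cloning.

I would work through these causes in order:

1. The boundaries may be unsuitable. Check against a structure or AlphaFold model, and remove any native signal peptide or transmembrane residues. Order two or three versions trimming hydrophobic residues outside the fold, perhaps at exon junctions, retaining structural cysteines and your antibody's epitope. The benefit varies by protein, so compare both tags and antibody binding with the original. Try fusing one ahead of Aga2p too.
2. The domain may also be unstable, as wild-type CD19 is, so trimming may restore tags with little binding. Induce at 18 to 20 °C for 24 to 48 hours, though this alone rarely rescues such low display.
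3. It may need a partner or have unpaired cysteines, as with CD79a and CD79b. Coexpress or link the partner, or change spare cysteines to serine.

The quickest check is an anti-HA blot of reduced lysate beside the scFv. Fusion protein inside cells supports retention, while its absence suggests degradation or poor expression.

If redesign fails, use a published stabilized variant, or make an error-prone library of the trimmed construct with one to three substitutions per gene and sort for myc plus conformational antibody binding. Myc alone can enrich misfolded variants. If you need the unaltered sequence, use mammalian display.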